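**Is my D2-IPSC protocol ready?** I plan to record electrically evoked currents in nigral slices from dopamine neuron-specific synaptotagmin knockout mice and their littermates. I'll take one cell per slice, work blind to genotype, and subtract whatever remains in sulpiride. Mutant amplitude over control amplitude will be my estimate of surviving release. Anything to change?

**Best answer.** People usually worry about biased cell selection, but your blinding covers that. My concern is that you impair one contributor and score only the end result, which other contributors can keep going. Impaired mice can hang from a grid for a normal time, probably by using hooked feet and tails, so timing them understates their deficit.

Your extra foothold is norepinephrine axons. The electrode recruits them, the knockout spares them, and their transmitter activates D2 receptors, so sulpiride can't separate the sources. Your ratio will overestimate surviving release.

That input is small in controls but can make up about half of a knockout's response. In both genotypes, follow your baseline with about eight minutes of 1 µM UK14,304, an α2 agonist that inhibits those axons, and average three steady peaks. Check that 1 µM idazoxan reverses the drop, to exclude rundown. Then take your ratio from the UK14,304-resistant amplitudes.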